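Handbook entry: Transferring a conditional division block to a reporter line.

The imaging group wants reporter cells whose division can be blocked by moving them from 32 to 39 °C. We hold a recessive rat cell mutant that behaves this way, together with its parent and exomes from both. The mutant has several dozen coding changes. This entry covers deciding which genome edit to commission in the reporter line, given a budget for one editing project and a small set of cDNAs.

1. Keep possible nulls when listing the changes that might be worth copying. Retain nonsense, frameshift and canonical splice variants throughout each gene, plus missense changes and in-frame indels, provided they are homozygous or hemizygous and absent from the parent. The block may come from losing a protein needed only when cells are hot. Searching solely for fragile essential proteins could spend the editing budget on a passenger.
2. Apply no penalty for low essentiality. Those scores usually describe life at 37 °C and can miss a requirement at 39 °C.
3. Stain DNA, tubulin and actin after roughly a day at each temperature, and rank genes by their role in the failing stage or related processes. Function narrows the field under either mechanism. Rely on it less when the arrest has no clear features.
4. Choose cDNAs covering both conserved substitutions in essential genes and truncating or damaging alleles in any gene. Take strong phenotype matches first and split the spare places, because the relative frequency of the two mechanisms is not established.
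5. Favor genes hit in independent mutants. Do not eliminate candidates for having paralogs or apparently normal missense protein, since relatives may not substitute and standard assays can miss the defect.
6. Establish the cause before commissioning anything. Wild-type cDNA must restore growth and morphology at 39 °C, and mutant cDNA must fail. Blot at 32 °C to see whether protein is present before warming.
7. Knock out the gene in the parent, recovering clones at 32 °C so that sensitive cells survive. Compare them at 32, 37 and 39 °C, with and without re-expression.
8. Commission a knockout if the parental knockouts are temperature-sensitive and rescuable, because absence alone then provides the switch. If the gene is needed even at 32 °C, commission the exact mutant allele, leaving no wild-type copy.
9. Recover the edited reporter cells at 32 °C and repeat the temperature series. Evidence for transfer between backgrounds is thin, and the threshold may differ in the new cell type.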